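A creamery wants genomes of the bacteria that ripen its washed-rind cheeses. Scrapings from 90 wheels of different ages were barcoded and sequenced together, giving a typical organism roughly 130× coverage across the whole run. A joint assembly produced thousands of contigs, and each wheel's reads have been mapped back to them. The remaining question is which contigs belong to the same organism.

Begin with how a read lands on a contig. If contig i belongs to genome k, its count x_ij in wheel j is approximately Poisson with mean b_i c_kj. Here b_i combines length and any bias shared across wheels, while c_kj combines the genome's abundance and that wheel's sequencing effort.

At about 1.4× per wheel, short contigs from scarce organisms yield tiny counts. Adding pseudocounts, taking logarithms and fitting Gaussians, as CONCOCT does, describes such data poorly. That approach would be better served by 10–20 deeper samples with separate coverages. With 90 already sequenced, we can work from the counts themselves.

1. Condition on each contig's total. Independent Poisson counts then become multinomial, with proportions a_kj = c_kj / Σ_j c_kj. The factor b_i cancels, so a genome's contigs share one profile. Zeros are ordinary outcomes, and additional wheels supply additional contrasts.
2. Give each genome a weight π_k, because a contig's source is unknown. Up to a constant, the likelihood is L = ∏_i Σ_k π_k ∏_j a_kj^x_ij.
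3. Retain contigs above about 1 kb. Obtain K starting groups by hierarchical clustering, with cosine distance, of the 10–30% with the most reads, whose profiles are least noisy.
4. Apply Bayes' rule to get memberships q_ik ∝ π_k ∏_j a_kj^x_ij. Work in log space and normalize over k.
5. Maximize the expected log likelihood. This gives π_k ∝ Σ_i q_ik, normalized over genomes, and a_kj ∝ Σ_i q_ik x_ij, normalized over wheels.
6. Repeat steps 4 and 5 until convergence, then assign each contig by its largest membership.
7. Refit across values of K and minimize BIC = −2 log L + K(P+1) log N, for P wheels and N contigs.

Genomes whose abundances vary proportionally share a profile and cannot be distinguished this way, and strains separate only partly. The practical advantage rests mainly on simulations and varies between labs. Test it on simulated rind reads at this depth, and assess real bins with single-copy genes.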